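A hasty reader of a genotyping gel takes a band of wild-type size as proof that a plant retains an intact gene copy. In a polyploid, however, insertions may have interrupted both copies, leaving the primers to amplify a related locus of equal length.

Length also misleads when a reverse transcriptase is tested for jumping from one template to a second kind. The enzyme can jump to another copy of the first, making similarly sized products that inflate the count. In both assays, two things occupy one position and the expected one gets the credit.

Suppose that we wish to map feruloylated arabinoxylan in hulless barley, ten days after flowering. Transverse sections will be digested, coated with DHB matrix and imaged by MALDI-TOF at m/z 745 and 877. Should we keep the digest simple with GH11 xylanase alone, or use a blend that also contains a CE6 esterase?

Here a mass, like a band length, is the only evidence of identity. Young wheat shows what else can share it. Its heavily acetylated arabinoxylan yields fragments at 743 and 875, whose M+2 isotopes cover the weak feruloylated peaks. If barley behaves similarly, xylanase alone will overstate ferulate and largely map acetylation.

Choose the blend, because its acetylxylan esterase removes the interfering acetyl groups. First verify on a feruloylated standard that it spares ferulate. Digest for three hours at 40 °C in saturated humidity, giving an adjacent section xylanase alone. Ladders of peaks 42 Da apart in that section would confirm acetylation in this barley. Raise the esterase dose until the ladders disappear, and accept the map when 743 and 875 are gone while 745 and 877 remain.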